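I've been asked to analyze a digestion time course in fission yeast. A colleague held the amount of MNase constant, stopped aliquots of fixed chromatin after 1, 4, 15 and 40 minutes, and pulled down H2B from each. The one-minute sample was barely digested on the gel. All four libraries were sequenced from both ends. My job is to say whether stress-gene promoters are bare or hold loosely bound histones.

First I'll isolate the one-minute fragments under 140 bp and divide their coverage by their own count in millions. Time stands in for dose here, and even brief exposure should cut inside fragile nucleosomes. Their remains would miss a mononucleosome window and drown in total coverage, making occupied promoters appear bare. I'll normalize later time points the same way and look for early promoter peaks that die away. The evidence comes from concentration series, so I'll also check that the 40-minute short fragments have shifted to tracing the ordinary array.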